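Loading equal amounts of cell material on a gel usually relies on a total protein assay. Fat cells, however, are commonly isolated in albumin, which survives several washes. The assay counts it along with the cells' scant protein, and the lanes are underloaded. Any unselective measurement can exaggerate its target, especially a scarce one.

Exercise.

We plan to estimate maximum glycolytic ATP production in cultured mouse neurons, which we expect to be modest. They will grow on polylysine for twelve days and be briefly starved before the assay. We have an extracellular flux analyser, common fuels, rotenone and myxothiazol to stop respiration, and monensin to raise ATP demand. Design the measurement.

Solution. The analyser detects acid of any origin, so unrelated contributions will be added to the target. Glycolytic acid resembles the scarce cellular protein, and any other signal resembles albumin. The neurons might thus appear to have a reserve that they lack.

These drugs can leave sugar-free MCF7 cells with 15–18% of their glucose capacity despite standard corrections. Neurons need their own check. Albumin can be omitted, whereas this unexplained floor must be measured.

Prepare glucose, glutamine-only and pyruvate-only wells, identically starved and injected. Correct for cell-free background and each medium's buffering, then convert at one ATP per proton. Report glucose capacity with and without each floor subtracted. For an absolute value, compare lactate with proton release in glucose and glutamine wells. Subtraction gains support if acid in the glucose wells exceeds lactate by about the floor.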